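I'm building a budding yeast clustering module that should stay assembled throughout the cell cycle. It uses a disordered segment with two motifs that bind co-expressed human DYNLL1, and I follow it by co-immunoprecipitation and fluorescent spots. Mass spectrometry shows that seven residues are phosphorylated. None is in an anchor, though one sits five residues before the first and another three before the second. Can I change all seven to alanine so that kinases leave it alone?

Leave those two nearby sites unchanged at first. DYNLL1 also holds the residues leading into each anchor, and two mildly weakened motifs could together dissolve your clusters. Keep each anchor, at least five preceding residues and a short trailing margin native, and substitute only beyond them. In separate constructs, change each nearby site alone and then both. Compare spots and quantitative binding with the original module and an anchor-disabled version. Flanking effects are not well charted, so accept these substitutions only if the combination preserves both readouts.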